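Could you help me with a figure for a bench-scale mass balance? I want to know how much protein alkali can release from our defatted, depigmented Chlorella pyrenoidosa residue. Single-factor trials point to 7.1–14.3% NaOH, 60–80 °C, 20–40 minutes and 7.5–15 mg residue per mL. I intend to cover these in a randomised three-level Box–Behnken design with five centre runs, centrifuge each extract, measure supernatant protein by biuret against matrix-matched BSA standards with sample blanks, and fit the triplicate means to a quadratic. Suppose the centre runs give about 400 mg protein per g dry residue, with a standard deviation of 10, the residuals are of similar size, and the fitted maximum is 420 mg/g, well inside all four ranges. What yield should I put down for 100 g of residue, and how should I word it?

A quadratic design relies on a smooth response across the chosen ranges, and three levels could miss a sharp peak or plateau. Alkaline solubilisation should vary smoothly, however, and your residuals are about the size of the replicate scatter. The maximum is also an interpolation only 20 mg/g above a measured centre. Even if that entire gain were a fitting artefact, the yield would fall only from 42 to 40 g. The exact optimum conditions are less certain than the yield.

The other question is whether biuret, which suits clear solutions of proteins such as albumin, transfers to an algal extract. It needs intact runs of peptide bonds and little competing colour or turbidity. Your residue is defatted and depigmented, the extracts are centrifuged, and the blanks and matched standards cover background colour and alkali. Hot alkali will cleave some protein, but peptides of three or more residues still react, and these short treatments should leave most material well above that size. Any remaining bias is probably modest and is reasonably handled by stating BSA equivalents.

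Put down about 42 g per 100 g of dry residue. I would write: "The response-surface model predicts a maximum of approximately 42 g of alkali-solubilised protein per 100 g of dry, defatted, depigmented residue (biuret, BSA equivalents); centre-point runs gave 40 ± 1 g (mean ± SD, n = 5)." Enter it as protein released into the extract, with any later recovery losses listed separately, and call it predicted until you have run those conditions.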